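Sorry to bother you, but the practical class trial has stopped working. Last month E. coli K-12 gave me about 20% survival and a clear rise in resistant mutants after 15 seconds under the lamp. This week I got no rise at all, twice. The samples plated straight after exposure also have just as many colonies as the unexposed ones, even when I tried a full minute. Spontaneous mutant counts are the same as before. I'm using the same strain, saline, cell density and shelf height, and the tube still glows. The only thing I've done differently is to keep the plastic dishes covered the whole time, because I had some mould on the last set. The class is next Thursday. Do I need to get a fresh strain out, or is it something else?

It's almost certainly the lids, so you shouldn't need a fresh strain. Polystyrene dish lids look clear but block nearly all germicidal UV at 254 nm, as does ordinary glass. That explains why you lost both the killing and the induced mutants, while the unchanged spontaneous counts suggest your strain and selective plates are fine.

Take the lids off for the exposure and go back to 15 seconds, as a full minute uncovered will probably kill too many cells. To confirm it, expose one open dish and one covered dish of the same suspension, keep a third unexposed, and plate for survival. By the next morning, the open dish should be back at roughly 20% and the other two should match. Carry the samples through your usual recovery and mutant plating as well, and you'll have rehearsed the whole practical before Thursday. Keep the exposed cells in dim light or under foil, because visible light lets them repair the damage.

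If the open dish also shows little killing, suspect the lamp, since a tube can still glow when its UV output has fallen. With it unplugged and cool, wipe it with alcohol, then let it warm up for five to ten minutes and retest, using a UV-C meter if you can borrow one. If it's still weak, replace the tube and try 5, 10, 15 and 30 seconds to find 20% survival again.

Such a brief spell uncovered is unlikely to have caused the mould, which more often gets in during pouring, drying or storage. Incubate a couple of unused plates, and leave a couple more at room temperature for several days, to check the batch. Use fresh sterile saline, wipe down the shelf, and replace the lids straight after exposure, keeping skin and eyes shielded from the lamp.

It's worth putting "lid off" on the handout. A covered dish would also make a nice extra control for the students to explain.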